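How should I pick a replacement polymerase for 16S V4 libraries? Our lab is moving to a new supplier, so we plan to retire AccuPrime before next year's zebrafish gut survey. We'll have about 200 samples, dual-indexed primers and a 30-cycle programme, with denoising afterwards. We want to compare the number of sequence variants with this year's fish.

Best answer: You are swapping one component in a measurement that has to stay comparable. Replacements tend to be judged on their headline specification, but improving that can coincide with worsening something the maker never lists.

For polymerases the headline is base fidelity. The unlisted property is how often incomplete products prime on related templates and form chimeras. Going from AccuPrime to Q5, for example, can halve base errors while raising chimeras roughly ninefold. That expectation rests on one lab's conditions, and the reason is unknown. Denoising would erase most of the gain, while your chimera caller would let some of the new artefacts through. Next year's fish could look more diverse with no biological change.

Since fidelity won't tell you the chimera rate, measure it before your AccuPrime runs out. Amplify a mock community and representative gut extracts with the old enzyme and each candidate, including KAPA HiFi if you can get it, at 30 cycles and below. Identify mock chimeras from the known sequences, and see what fraction your routine caller finds. Decide on chimeras, denoised errors and usable yield, establish a new quality baseline, and re-amplify this year's extracts with the chosen enzyme so that both years are compared under the same PCR conditions.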